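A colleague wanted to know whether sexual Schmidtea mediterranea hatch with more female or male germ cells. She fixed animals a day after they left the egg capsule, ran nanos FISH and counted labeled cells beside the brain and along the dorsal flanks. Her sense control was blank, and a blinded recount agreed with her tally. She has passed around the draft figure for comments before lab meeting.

Repeat the stain with piwi-1 in a second channel, and count only nuclei surrounded by both transcripts within one confocal section. At this age, about three in five anteroventral nanos cells lack piwi-1 and are probably somatic. Their nanos is real, so neither control could catch them. Expect the female bar to be roughly 2.5 times too tall and the male bar to stand. Switching to klf4l would lose nearly half the female germ cells. These proportions rest on limited evidence, so record the overlap in each animal, after confirming that nearby neoblasts show piwi-1 clearly.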